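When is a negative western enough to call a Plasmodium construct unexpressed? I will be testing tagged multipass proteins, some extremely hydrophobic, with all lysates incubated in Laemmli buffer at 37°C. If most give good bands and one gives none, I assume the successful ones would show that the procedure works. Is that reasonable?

Run a room-temperature aliquot of the missing hydrophobic protein before calling it negative. Take DNase-treated lysate containing protease inhibitors, add an equal volume of 2X Laemmli buffer, wait about 45 minutes, and blot next to an untagged control. Such a protein can show up this way in Plasmodium lysates despite being undetectable at 37°C, where other multipass proteins do fine. The evidence is one protein's behaviour in routine work, with no head-to-head test. Leave your successful samples at 37°C and repeat the blank one at room temperature.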